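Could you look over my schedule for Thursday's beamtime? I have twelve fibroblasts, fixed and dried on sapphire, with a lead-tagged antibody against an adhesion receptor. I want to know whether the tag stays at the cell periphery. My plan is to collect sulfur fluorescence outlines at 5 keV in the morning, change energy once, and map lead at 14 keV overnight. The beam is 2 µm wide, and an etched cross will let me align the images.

Swap the two sessions, and finish all twelve lead maps before any of those cells sees 5 keV. Dried, fixed cells can still contract during a low-energy scan. On your schedule, peripheral lead could move inward and look internal against the morning's outline. The cross would correct stage drift, but it does not contract with the cell.

Photograph the fibroblasts beforehand, and use spares for focusing and dwell tests. Save full spectra at 14 keV. If native elements already define the edge, stop there. Otherwise, finish at 5 keV with the shortest dwell that shows it.

After fitting and aligning on the cross, compare the outline with zinc from the first session. If they differ by more than about 2 µm, reduce the dose or use the zinc or photographed edge. Pb Mα also overlaps S Kα, so subtract a Pb Lα map scaled on a sulfur-free standard where the maps align, or outline with phosphorus.

Experience of this contraction varies between labs, so photograph your cells again afterwards and compare their dimensions.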